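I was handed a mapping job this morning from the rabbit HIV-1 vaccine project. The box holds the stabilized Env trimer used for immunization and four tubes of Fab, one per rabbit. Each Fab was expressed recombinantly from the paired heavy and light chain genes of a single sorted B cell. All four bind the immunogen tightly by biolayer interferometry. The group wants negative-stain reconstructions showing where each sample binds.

My first question is whether the immunogen is enough as a probe. With serum Fabs it can fall short, because many specificities share one sample and the minor ones, notably at conserved gp41 sites, may never form a visible class. For that job I would map every animal separately on the immunogen and a related heterologous trimer, then combine the findings.

These tubes each come from one B cell, though. Each contains a single specificity, already known to bind this trimer. There is no minor population for another probe to uncover, so I will use the immunogen alone.

1. I will check the unliganded trimer on a grid to confirm that it is intact and native-like.
2. I will mix each Fab separately with 15 µg of trimer, at about six to nine Fabs per trimer, and incubate overnight. That provides an excess over the three possible copies of the epitope.
3. I will remove free Fab by size exclusion and collect the complex peak.
4. I will dilute to roughly 0.02 mg/mL, apply the sample to glow-discharged carbon grids, and stain with 2% uranyl formate.
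5. I will collect micrographs, pick particles and inspect the 2D classes for bound Fab and a good spread of views. If a Fab has broken the trimer apart, I will repeat that sample with a shorter incubation.
6. I will classify in 3D, refine the Fab-bound classes, and dock an Env model to assign each footprint and approach angle.
7. I will check any ambiguous assignment by competition with an antibody of known specificity.

My report will give one binding site per clone. It will describe these four antibodies, without drawing conclusions about what else the donor rabbits made.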